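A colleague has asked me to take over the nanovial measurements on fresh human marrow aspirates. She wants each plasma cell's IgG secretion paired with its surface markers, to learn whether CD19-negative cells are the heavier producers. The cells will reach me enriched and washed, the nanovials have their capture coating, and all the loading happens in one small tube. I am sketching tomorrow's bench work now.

I need each signal to belong to its own cell, and ice will not guarantee that, because residual secretion drifts between nanovials and sticks. So I will spike the cold cells with plain, soluble anti-IgG at 25 µg/mL first and load them with it still present. Once they have attached, I will strain it away in the cold, so it cannot compete during collection. Only then will I warm them, for about half an hour. Much longer and both subsets could hit the capture ceiling, erasing the difference she is after.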